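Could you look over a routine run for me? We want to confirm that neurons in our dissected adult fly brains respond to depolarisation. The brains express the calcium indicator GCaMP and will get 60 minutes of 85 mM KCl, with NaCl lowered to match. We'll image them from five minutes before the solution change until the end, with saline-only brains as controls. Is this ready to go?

Whenever a test of responsiveness stops at a set time, I ask whether the response could still be on its way, since anything slower than the cutoff gets recorded as missing. That is a real problem when people measure mRNA in this preparation. An hour of KCl raises the activity genes hr38 and sr only slightly, so those brains should be harvested at about 90 minutes.

For that error to arise, though, the readout has to lag well behind the stimulus. Yours doesn't wait on transcription. KCl depolarises neurons promptly, calcium enters, and an indicator already in the cells reports it. You'll also be watching throughout, so you will see the rise as it happens.

Go ahead as written. Express each trace relative to its own baseline, and compare it with the saline controls.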